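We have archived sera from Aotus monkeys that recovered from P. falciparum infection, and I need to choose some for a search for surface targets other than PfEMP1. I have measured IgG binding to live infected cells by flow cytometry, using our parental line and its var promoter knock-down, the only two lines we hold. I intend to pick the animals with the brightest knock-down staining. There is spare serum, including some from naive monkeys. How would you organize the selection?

Treat the knock-down cells with a low dose of trypsin, and rank the animals on the binding that survives. The knock-down probably still carries some PfEMP1, enough to explain around half of its signal with human sera. Your brightest samples could therefore come from monkeys with strong responses to the very protein you want to exclude.

Keep the dose low. PfEMP1 is usually cut at 10 µg/mL, which RIFINs are reported to withstand, but 1 mg/mL would destroy targets you hope to find.

Start with a few reactive sera at 0, 5 and 10 µg/mL. Binding should level off, with both lines ending near the same value. A parent that stays higher suggests incomplete digestion, differences in other antigens, or resistant PfEMP1, for which this approach will not work. If both lines converge and the knock-down has not dropped, your original ranking can stand.

For the main run, divide stage-matched pigmented trophozoites of each line in two. Give the intact cells 15 minutes at 37 °C in either PBS or PBS with 10 µg/mL TPCK-treated trypsin. Stop with trypsin inhibitor, wash, and stain the four preparations side by side with immune and naive sera at 1:10.

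Calculate infected minus uninfected geometric mean fluorescence. Drop animals whose mock parental reading does not exceed the naive mean plus three standard deviations, and subtract each preparation's naive mean from the rest. Call mock parent P, mock knock-down K and digested knock-down T. **Choose animals with high T and a high other-antigen fraction, T/P.** The PfEMP1 fraction is (P − T)/P, and (K − T)/P estimates what you would have misassigned.

Support for this comes from limited work with human sera, so blot your treated cells for RIFIN and STEVOR. Include a high-dose cleavage control and an intracellular protein as an integrity check. Identifying what the selected sera recognize will take separate experiments.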